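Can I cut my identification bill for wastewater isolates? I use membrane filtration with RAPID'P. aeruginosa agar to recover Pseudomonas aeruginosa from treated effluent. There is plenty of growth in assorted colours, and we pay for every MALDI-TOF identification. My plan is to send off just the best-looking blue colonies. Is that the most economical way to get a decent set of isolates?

**Best answer:** You would mostly be paying to identify other bacteria. Despite the product description, only around one in five purely blue or green effluent colonies is likely to be your target. Most of the real ones show some brown, so widening your colour range is the biggest improvement you can make.

Grow the filters for 21 ± 3 hours at 41.5 °C and work from those holding 10–80 colonies. Take browns, greens, blues and anything in between, about three picks for every two isolates you want.

Then let the agar do some cheap screening. Streak each pick on a fresh plate of the same medium with no membrane, fitting up to eight on a plate, and incubate as before. Plenty of unwanted organisms manage on top of a filter but fail on the bare agar. Expect about a quarter of your picks to disappear, with very few P. aeruginosa among them. Submit only streaks that regrow in a target colour, and roughly nine in ten should confirm.

This hasn't been widely validated, so adjust after your first submission. Don't expect the same benefit on mPA-C.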